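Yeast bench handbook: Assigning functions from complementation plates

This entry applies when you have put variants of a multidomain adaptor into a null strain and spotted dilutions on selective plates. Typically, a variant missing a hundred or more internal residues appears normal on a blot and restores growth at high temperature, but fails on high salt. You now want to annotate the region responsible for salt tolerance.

Most people would simply annotate the missing region. Do these things first.

1. Remove successive blocks of 10 to 25 residues throughout that region and both flanks, because big deletions can cripple neighboring elements despite normal blots and heat tolerance.
2. Express fragments lacking the region, because rescue proves it dispensable. If a flank rescues alone and holds the only essential blocks, annotate that flank.
3. Replace essential blocks with unrelated sequence of matching length, because shortening alone can destroy function. Score salt and heat separately, since a block may be a spacer for only one. Restored growth suggests spacing.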